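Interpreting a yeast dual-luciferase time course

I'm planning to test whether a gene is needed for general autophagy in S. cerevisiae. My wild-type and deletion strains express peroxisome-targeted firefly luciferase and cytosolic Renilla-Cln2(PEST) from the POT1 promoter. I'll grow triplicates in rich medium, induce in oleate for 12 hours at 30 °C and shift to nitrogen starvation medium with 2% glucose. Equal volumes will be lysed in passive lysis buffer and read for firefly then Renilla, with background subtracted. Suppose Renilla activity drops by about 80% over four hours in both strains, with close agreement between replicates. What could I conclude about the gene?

A falling Renilla signal reports autophagy only if delivery to the vacuole is the main way the enzyme disappears. The Cln2 PEST tag matters here because it is a degron, which sends its fusion partner for rapid proteasomal destruction without any need for autophagy. Such fusions typically have half-lives of roughly half an hour to a few hours in yeast.

The medium also has a second job. Oleate induces POT1, and the glucose in the starvation medium strongly represses it. The shift therefore stops new reporter synthesis while degradation continues. An 80% fall in four hours requires a half-life of only about 100 minutes, which the tag can readily supply. Bulk autophagy removes cytosol at roughly a few percent per hour, so it would account for only a small part of this loss. Removing it entirely could leave the curve looking much the same.

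Passive lysis buffer may extract walled yeast incompletely, and starvation toughens the wall, so changing recovery could add to the decline in both strains. Equal-volume sampling and background subtraction would not correct that, although the degron is sufficient explanation on its own. The firefly signal offers no rescue, since it follows peroxisomes and their selective turnover.

Nothing can be concluded about whether the gene is needed for general autophagy. The matching drops most likely reflect promoter shutoff followed by proteasomal turnover, and an autophagy-null strain such as atg1Δ would be expected to show nearly the same fall. The question needs a stable cytosolic reporter, such as Renilla without PEST, or preferably Pho8Δ60 activation or Pgk1-GFP processing, with atg1Δ alongside to establish that the signal depends on autophagy.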